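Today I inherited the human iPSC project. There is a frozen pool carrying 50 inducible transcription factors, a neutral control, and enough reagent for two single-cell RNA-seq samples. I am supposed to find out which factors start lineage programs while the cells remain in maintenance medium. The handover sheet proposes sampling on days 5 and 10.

I need to ask which cells will still be there by day 5. Mouse ES cells in serum/LIF respond to potent factors within a day, then lag in growth and die more readily. If mine behave similarly, both proposed samples will shortchange the strongest factors.

I'll plan on 24 hours for the main sample and 72 for the other, keeping hits seen only early. Human timing may differ, so first I'll track markers, counts, and death for a few individual factors at 12, 24, 48, and 72 hours. The earliest unmistakable response will set my harvest.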